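Cargo ships tow plankton recorders across the North Atlantic, and the water along their tracks can seem to cool over decades in which the region warms. I read today that this may be because the tracks creep into colder water. The suggested test is to fit the same temperature model to the sampled places and to the whole region. What I take from it is that a moving sample can even reverse a trend.

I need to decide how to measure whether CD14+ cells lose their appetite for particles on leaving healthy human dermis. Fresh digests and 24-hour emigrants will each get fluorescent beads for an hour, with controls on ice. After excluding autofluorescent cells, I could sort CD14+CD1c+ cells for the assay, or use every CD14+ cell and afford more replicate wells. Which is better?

I would be observing everyone at the start and only the leavers at the end. Any trait that goes with leaving would then look like an effect of having left. The subsets are my stretches of ocean: CD1c− macrophages can stay in the dermis, while CD1c+ dendritic cells come out. If the macrophages eat more beads, as I suspect, the broad gate will show a loss of appetite even if no cell changes.

So I'll sort CD14+CD1c+ cells from both preparations, piloting the yield because they are scarce, and assay the digest's CD1c− cells separately. Map coordinates hold still, but a marker might not, so I'll include dim positives and culture each fresh subset for 24 hours to test CD1c's stability. Since other groups get mixed results, I'll also digest the leftover dermis and check that the CD1c− cells really stayed.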